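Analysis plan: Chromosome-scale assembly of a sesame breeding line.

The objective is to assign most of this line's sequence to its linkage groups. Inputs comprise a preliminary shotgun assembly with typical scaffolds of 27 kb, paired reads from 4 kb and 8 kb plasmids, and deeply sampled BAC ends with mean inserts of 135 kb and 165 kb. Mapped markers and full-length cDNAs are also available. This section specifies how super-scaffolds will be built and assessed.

BAC pairs will be withheld until the scaffolds have been lengthened. Inserts five to six times the scaffold length skip neighbors, producing interleaved chains and excess span despite deep sampling. Every join will need at least two supporting links.

1. Plasmid libraries will be applied, beginning with 4 kb.
2. A separately built assembly of a collinear sesame variety will be aligned, with the identity threshold calibrated on single-copy regions. Low contiguity is acceptable because two drafts rarely break at identical sites.
3. Hits will be chained into unique anchors, and scaffolds lying consecutively on one guide scaffold will be joined. The guide will contribute order, orientation and estimated gaps, but no nucleotides. If no guide qualifies, 40 kb fosmid ends will provide these joins.
4. BACs will then be added, smaller library first, followed by map anchoring.

Total span will be judged against genome size derived from the initial scaffolds and unassembled reads. We will also count intact cDNA alignments. As support for this strategy across species is sparse, marker plots will be used to test collinearity.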